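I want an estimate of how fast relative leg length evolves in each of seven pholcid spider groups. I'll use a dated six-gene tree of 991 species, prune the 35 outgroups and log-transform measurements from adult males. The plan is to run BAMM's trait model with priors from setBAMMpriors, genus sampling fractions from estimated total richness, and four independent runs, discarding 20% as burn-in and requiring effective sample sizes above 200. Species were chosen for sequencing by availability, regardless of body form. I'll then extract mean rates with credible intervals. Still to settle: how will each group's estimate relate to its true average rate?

The uncertain richness totals deserve a look first, because wrong sampling fractions can distort BAMM's speciation and extinction rates. The trait model, however, calculates a Brownian motion likelihood from branch lengths and tip values, and sampling fractions do not enter it. Under Brownian motion, dropping species regardless of body form leaves the expected variance between the remaining species unchanged. Even a twofold error in richness would therefore create no difference among groups. Sparse sampling mainly costs precision and the ability to detect local rate shifts.

Measurement error and variation among males could inflate rates, since both are counted as evolution, especially on short branches. This matters when that noise approaches the differences between close relatives. Leg proportions are readily measured and vary widely among pholcids, so the effect on whole-group means is probably modest, although a rate spike confined to one very young species pair would merit checking.

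Each estimate should therefore approximate its group's true average rate, in squared log units per million years, with no systematic bias from the assumed sampling fractions. Small groups will be less well determined and may be drawn towards the background rate. The credible intervals are conditional on the model and the dated tree, and the plan can proceed as described.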